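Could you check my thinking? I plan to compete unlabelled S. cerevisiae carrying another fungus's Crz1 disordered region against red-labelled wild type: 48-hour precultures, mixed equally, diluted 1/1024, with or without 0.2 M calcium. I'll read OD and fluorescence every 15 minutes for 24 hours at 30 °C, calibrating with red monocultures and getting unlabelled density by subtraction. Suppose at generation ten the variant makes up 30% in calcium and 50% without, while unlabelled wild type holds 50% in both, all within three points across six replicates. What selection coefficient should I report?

Let's put the ratios on the board, since selection changes the log ratio of the competitors. We start at 50:50 and end in calcium at 30:70. The natural log of 30/70 is −0.85, and dividing by ten generations gives −0.085. Without calcium the ratio stays at one, giving zero. Unlabelled wild type also holds at 50%, so we have no marker cost to subtract.

Could ten generations and an indirect readout be too insensitive? A three-point shift from 50% corresponds to roughly 0.012 per generation, so we could miss a defect of around 1%. That limits what we say about the calcium-free result, but the calcium shift is twenty points, nearly seven times that margin.

Could subtraction manufacture the shift? Calcium might change light scattering, form some precipitate or alter red fluorescence per cell, and OD becomes less linear as cultures get dense. But our wild-type competition goes through the same medium, densities and calibration and still returns 50%. We would need an effect specific to the variant, cutting its OD per cell by more than half, to turn equal numbers into 30:70. That is far less likely than poorer growth in a condition where Crz1 matters. The 1/1024 dilution also allows ten doublings back to the preculture density, so our denominator fits the design.

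We should report s ≈ −0.085 per generation relative to wild type in 0.2 M calcium, defined as the change in the natural log ratio per generation and averaged over this growth cycle, including lag. Endpoints of 27% and 33% give a range of about −0.10 to −0.07. Without calcium, we report no detectable difference, at a resolution of roughly 0.01 per generation.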